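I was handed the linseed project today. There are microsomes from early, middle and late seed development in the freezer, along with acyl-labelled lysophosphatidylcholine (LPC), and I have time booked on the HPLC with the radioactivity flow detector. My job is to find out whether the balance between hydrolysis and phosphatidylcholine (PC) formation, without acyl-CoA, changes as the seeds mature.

I am tempted to load plenty of substrate for the detector, but swamping the membranes could favour fatty acid and hide PC formation. I will therefore quantify endogenous LPC at each stage, match each dose to it, and get my signal from hotter stock. That dose effect is not firmly established, so I will check from half to five times each pool.

I will integrate diacylglycerol together with PC, its likely source. For nanomoles, I must scale the stock specific activity by added/(added + endogenous), since the seeds' LPC dilutes mine.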